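A cultured cell given four premixed plasmids may glow with one reporter yet fail to express the others, for unknown reasons. Counting by that reporter overstates how many cells have the full set. Evidence that a treatment arrived doesn't establish that it did everything intended.

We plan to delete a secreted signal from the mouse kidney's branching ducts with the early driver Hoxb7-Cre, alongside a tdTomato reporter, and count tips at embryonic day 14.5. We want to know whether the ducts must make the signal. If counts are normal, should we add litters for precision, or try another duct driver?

Here too, one visible event vouches for an unseen one, so unaffected cells can dilute the effect.

| Plasmids | Kidney |
|---|---|
| Glowing reporter | tdTomato |
| Other plasmids expressed | Both target alleles deleted |
| Incomplete cells counted | Signal-producing cells counted as null |

Those cells could also supply their neighbours, hiding a requirement however many litters you add.

Try the other driver, even if it starts later. In lung, deleting Wnt5a with early Shh-Cre can leave branching normal while later Sox9-Cre disturbs it, probably because the first deletion is incomplete. Reports are mixed, and in kidney this is only a suspicion, so check with a probe inside the floxed exon during branching. Include Cre-only controls. Until loss proves nearly complete, report "no defect detected in this genotype", without implying dispensability.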